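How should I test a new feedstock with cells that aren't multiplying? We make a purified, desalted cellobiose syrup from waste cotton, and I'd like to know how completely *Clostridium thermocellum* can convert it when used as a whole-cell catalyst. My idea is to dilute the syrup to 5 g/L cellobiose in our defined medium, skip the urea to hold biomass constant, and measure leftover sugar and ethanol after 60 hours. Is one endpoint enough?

That endpoint could make a perfectly good syrup look only half fermentable. Deprived of nitrogen, this organism winds down after roughly 24 hours even on pure cellobiose. One unproven explanation is that enzymes in its sugar breakdown depend on ammonium.

Put the urea back and let sulfur run out instead. Use no sodium sulfate or sulfide, supply magnesium as the chloride, and bring cysteine down from 0.1 to 0.01 g/L. With so little reductant, oxygen removal needs care. Washed cells started at OD600 0.6 to 0.7 should approximately double and then stop. Count conversion only from there.

Take a series of samples for cellobiose, glucose, ethanol, acetate and lactate. In moles, cellobiose fermented = cellobiose consumed − ½ × glucose released, where glucose already present at the plateau is excluded. Divide each product formed by that amount for its yield. Quote rates interval by interval, as they drop over time, particularly at 55 °C.

These concentrations aren't proven optima, so check how long activity lasts using reagent cellobiose. Run sugar-free and complete-medium bottles too.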